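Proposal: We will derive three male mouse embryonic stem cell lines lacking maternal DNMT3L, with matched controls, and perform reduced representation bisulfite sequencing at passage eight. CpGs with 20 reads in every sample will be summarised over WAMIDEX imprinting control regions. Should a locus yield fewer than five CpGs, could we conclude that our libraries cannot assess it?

Review: That count comes after a fixed filter, and a filter's output cannot distinguish what was never measured from what was turned away. In proteomics, a search restricted to well-digested peptides identifies little in a rapid digest, although the longer peptides' spectra were recorded. Your intervals could likewise exclude well-sequenced CpGs, and you would blame the libraries while overlooking a lost imprint.

Catalogue boundaries can break up or shorten the differentially methylated region, and at Zac1 almost all the informative sites can occupy a gap. Before calling any locus unassessable, please inspect its gaps and 1–2 kb on either side. Join or lengthen intervals wherever controls remain near 50% and mutants consistently show severe loss, then report counts and scores under both definitions.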